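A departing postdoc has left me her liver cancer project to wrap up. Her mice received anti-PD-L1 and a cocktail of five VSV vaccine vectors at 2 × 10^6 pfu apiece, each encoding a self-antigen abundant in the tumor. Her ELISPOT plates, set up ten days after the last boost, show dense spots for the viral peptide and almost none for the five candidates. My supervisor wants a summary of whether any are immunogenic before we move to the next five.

Writing "none are immunogenic" could throw away a good antigen. The viral wells show that the injections and assay worked, but they cannot tell me whether the self-reactive cells have had enough time. Such cells can go on accumulating after the antiviral peak, and at a fifth of the full dose they could be invisible on day 10 yet measurable on day 30. My summary will say "undetermined" and propose this follow-up.

First, I will give each of the five vectors separately at the full 10^7 pfu and make the call about 30 days after the last boost. I will repeat her cocktail too, and take some mice on day 10 solely to chart the change.

Second, both harvests will include anti-PD-L1 alone and anti-PD-L1 with 10^7 pfu of an irrelevant vector. Without these, I could credit an antigen for the antibody's work or overlook suppression by the vector.

Third, I will use her survival data to pick a treatment start that lets controls reach the end. I will draw harvest dates in advance and track losses, since the animals left tend to respond more strongly.

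Fourth, I will plate purified CD8 cells at her density, adding a dilution at the late harvest. The conditions will be no stimulus, candidate peptides, the viral peptide, our tumor line and an unrelated line. That lets me check whether any increase belongs to the encoded antigen.

Fifth, I will compute net spots per million as (stimulated − unstimulated) × 10^6 / CD8 cells plated, retaining whatever exceeds the irrelevant vector on the same day. Anything marginal and still growing gets a later look.

I cannot promise a late responder, because little is known about how widely this delay holds. If one appears, I will test its effect on tumor growth separately.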